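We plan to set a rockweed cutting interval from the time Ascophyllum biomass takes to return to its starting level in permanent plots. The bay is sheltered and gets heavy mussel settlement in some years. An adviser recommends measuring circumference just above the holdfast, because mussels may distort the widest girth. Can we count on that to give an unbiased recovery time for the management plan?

No, not by itself. Basal circumference can be taken with little disturbance and gives a usable biomass predictor, but how much mussel error it removes has not been established. It also costs precision. In harvested plants, length × basal circumference has about twice the log-scale scatter of length × maximum circumference squared.

The advice is still sensible. Field experience suggests that mussels inflate maximum girth and that separating heavily fouled shoots risks breakage. Just 10% of extra girth would make a bed at about 83% of its clean starting biomass appear fully recovered, and you could cut again too soon.

Begin with the survey before cutting, and repeat the same measurements every time. On plants over 10 cm, record length from holdfast to longest tip and circumference around all shoots 2–3 cm above the holdfast. Standardise tape height and tension, and note fouling. Measure only length on plants of 2–10 cm, and count those below that. Include maximum girth for as long as it can be taken harmlessly.

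For the conversion, measure plants outside the plots, then cut, clean and weigh them. Fit log mass against log(length × basal circumference), and against log length for the 2–10 cm group. Fit the maximum-girth equation too. Back-transform with a bias correction, total each plot's masses and divide by its area.

Before trusting the recovery curve, select about 20 heavily fouled plants outside the plots. Take length and both girths twice while they are attached, recording breakage. Harvest and clean them, measure again and weigh. A girth is acceptable if it breaks no shoots, repeats well and reads the same after cleaning.

If maximum girth is acceptable, build the curve on it for its tighter fit. If only the base is acceptable, use the basal series. If both are inflated, estimate the bias by comparing predicted with actual weights, and allow for it in fouled years before setting the cutting interval.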